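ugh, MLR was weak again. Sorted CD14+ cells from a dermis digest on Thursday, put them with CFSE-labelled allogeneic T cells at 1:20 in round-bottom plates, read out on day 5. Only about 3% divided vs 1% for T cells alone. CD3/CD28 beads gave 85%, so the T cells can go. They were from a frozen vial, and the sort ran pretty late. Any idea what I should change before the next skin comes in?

My best bet is that nothing failed: dermal CD14+ cells are mostly macrophages and monocyte-derived cells, and are poor stimulators of allogeneic T cells, especially naive ones. The key change is to sort CD1c+ CD14-negative DCs from the same digest as a positive control, since beads bypass the need for a working APC.

I'd also change these, in order:

1. Give the response more room. Try 1:5 and 1:10 alongside 1:20, with 50,000 to 100,000 T cells per well, and read on day 6 or 7.
2. Protect the APCs, since a late sort may have killed them. Use a 100 µm nozzle, collect into cold complete medium, plate promptly and check a spare well for viability next morning.
3. Rest the thawed T cells overnight and keep CFSE around 1 µM, as beads can mask modest damage. Use two responder donors if you can.

If the DCs work and the CD14+ cells are alive but weak, that's your result. If both fail, suspect the digest or sort, provided the same T cells respond to allogeneic monocyte-derived DCs or irradiated PBMCs. You can run that check before the skin arrives. If those fail too, change the responders or serum.

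Should you need a functional readout for the CD14+ cells, try memory T cells or LPS-induced cytokines.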